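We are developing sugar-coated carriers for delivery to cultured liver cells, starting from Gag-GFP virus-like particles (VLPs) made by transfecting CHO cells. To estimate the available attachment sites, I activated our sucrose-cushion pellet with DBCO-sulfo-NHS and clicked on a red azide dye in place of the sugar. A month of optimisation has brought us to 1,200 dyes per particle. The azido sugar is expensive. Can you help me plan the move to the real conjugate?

A quick conclusion of 1,200 sites per VLP could assign your sugar to the wrong particle. The pellet will also contain extracellular vesicles, which can be far more reactive even though the same cells made them. In HEK293 preparations, a strong, optimised average can coexist with roughly 95% of VLPs showing no detectable dye. Whether CHO behaves that way needs its own test, so do this before ordering.

1. Count the pellet by nanoparticle tracking, using GFP for VLPs and scattering for everything. Calculate the vesicle proportion as f = 1 − VLPs/total.

2. Subtract a DBCO-free reaction from your dye measurement to get the corrected mean, M. Work out M/f, the load each vesicle would bear if the VLPs had none.

3. Make the decisive comparison by labelling vesicles from mock-transfected CHO cells and measuring their load, E. Use your optimised conditions and f times your usual particle concentration. Avoid a spare overgrown flask, since a different culture history can change how much dye vesicles accept.

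4. Calculate dyes per VLP as (M − fE)/(1 − f), including the replicate errors in all three inputs. When E is close to M/f, there is essentially nothing left to credit to VLPs, provided the mock vesicles are representative.

5. Check independently by microscopy. Classify spots as GFP-only, red-only or both, pairing peaks only within about 200 nm. Divide the double positives by all GFP spots. Record red intensity as well, because confocal imaging can overlook tens of dyes on a particle.

6. Set the red-only proportion of spots beside f. Similar values suggest that almost every vesicle reacted, although dark vesicles escape this count.

Order the sugar if the VLPs prove well labelled. If the calculation and images both implicate vesicles, consider making them your delivery vehicle. Should the project require VLPs, test a genetically displayed targeting ligand.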